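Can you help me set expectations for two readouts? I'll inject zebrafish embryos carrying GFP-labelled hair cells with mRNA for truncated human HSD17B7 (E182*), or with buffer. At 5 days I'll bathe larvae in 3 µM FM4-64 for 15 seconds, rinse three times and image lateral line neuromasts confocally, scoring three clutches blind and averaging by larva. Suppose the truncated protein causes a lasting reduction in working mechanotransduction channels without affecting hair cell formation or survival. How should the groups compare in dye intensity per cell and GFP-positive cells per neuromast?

Expect lower FM4-64 intensity per hair cell in the E182* larvae, with about the same number of GFP-positive cells per neuromast as in the buffer group.

During a 15-second exposure, the dye enters mainly through open mechanotransduction channels, with little time for endocytosis to contribute. Fewer working channels therefore means dimmer cells, although the size of the drop depends on how many remain. The GFP label does not depend on transduction, so cells that form and survive normally will still be counted. Use GFP to outline them, so that weakly dye-labelled cells stay in the average.

Could injection or a load of foreign mRNA itself harm hair cells? Both groups are injected, the mRNA is largely gone well before day 5, and general toxicity would tend to show as delayed development or fewer hair cells. It could not readily reverse the channel loss you are supposing, so the prediction holds. You should see normally populated neuromasts with weaker dye uptake, consistently across the three clutches.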